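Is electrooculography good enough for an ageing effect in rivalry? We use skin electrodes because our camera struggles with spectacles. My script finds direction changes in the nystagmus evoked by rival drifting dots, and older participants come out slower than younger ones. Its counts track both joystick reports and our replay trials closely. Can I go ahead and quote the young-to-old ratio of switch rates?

First plot script rates against joystick rates, add the identity line, and fit each age group, checking against replay. The slope h estimates the share of switches found, and the intercept f estimates spurious switches per minute.

Highly correlated counts can still run high for slow switchers and low for fast ones, shrinking your ratio. Constant false alarms plus proportional misses suffice, so don't assume brief percepts are being filtered out.

Alongside the raw ratio, quote (young − f)/(old − f). If coefficients differ, first convert each group separately with (rate − f)/h. Evidence is thin, so test this on unused recordings.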